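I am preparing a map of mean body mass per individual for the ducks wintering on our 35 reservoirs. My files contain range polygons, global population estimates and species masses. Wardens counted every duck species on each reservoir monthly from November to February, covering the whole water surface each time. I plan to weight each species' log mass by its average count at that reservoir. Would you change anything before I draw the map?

Calculate Σnt/Σn for each reservoir, with n as a species' average count there and t as its log mass, just as you planned. Weighting becomes unreliable when local numbers are guessed from total population divided by range area, which can give a scarce visitor enormous influence. Treating species equally is often safer in that case. Your wardens, however, counted every reservoir you intend to map, so your weights describe the ducks actually present. Leave the polygons and global totals aside, and label the result as mean log mass per individual.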